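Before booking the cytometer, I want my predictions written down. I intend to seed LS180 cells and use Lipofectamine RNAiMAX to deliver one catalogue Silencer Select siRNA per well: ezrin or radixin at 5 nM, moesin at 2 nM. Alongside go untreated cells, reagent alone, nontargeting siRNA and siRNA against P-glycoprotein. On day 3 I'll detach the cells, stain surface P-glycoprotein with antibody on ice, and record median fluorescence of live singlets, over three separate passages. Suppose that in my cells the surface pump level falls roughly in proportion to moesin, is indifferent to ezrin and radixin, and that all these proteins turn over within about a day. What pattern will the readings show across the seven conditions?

Let's start with the clock. If we allow roughly half a day to a day for mRNA depletion and take a one-day protein half-life, day 3 gives us at least two half-lives. That clears about three quarters or more of the old protein, with cell division helping. Surface pump may lag moesin somewhat, but there is time for a clear fall.

Could 2 nM be too little? In roughly a millilitre, that is about a trillion duplexes for perhaps a hundred thousand cells, or ten million each. We need only hundreds to thousands loaded per cell, so even inefficient delivery should suffice.

Could the ezrin or radixin siRNA also silence moesin? The proteins are close relatives, but efficient cleavage needs a nearly perfect nucleotide match, and catalogue designs are selected to avoid those. We would need substantial moesin loss to mimic a hit, which is unlikely at 5 nM.

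So we predict five similar readings: untreated, reagent alone, nontargeting, ezrin and radixin. Moesin siRNA and P-glycoprotein siRNA will both give clearly lower medians, roughly 20–50% of control after subtracting background, depending on knockdown. The direct P-glycoprotein knockdown will probably be lowest, although the two could be close.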